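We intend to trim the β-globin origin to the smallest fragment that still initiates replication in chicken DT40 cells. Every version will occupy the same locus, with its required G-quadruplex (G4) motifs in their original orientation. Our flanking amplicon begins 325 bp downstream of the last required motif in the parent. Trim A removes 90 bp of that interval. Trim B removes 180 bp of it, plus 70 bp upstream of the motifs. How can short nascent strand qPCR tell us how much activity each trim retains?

Short nascent strands are newly initiated DNA, and qPCR counts those that contain the chosen amplicon. A reading therefore reflects both the origin's activity and the place where it is sampled. In DT40, the same shortened β-globin origin gives about twice as much signal roughly 150 bp past its last required G4 as it does a little under 200 bp further out. To compare activity, we must hold position constant.

First, calculate where the shared amplicon falls in each edited sequence. Count 3′ along the G-rich strand, always from the end of the last required G4 to the start of the amplicon. If the parent's distance is D and the DNA removed from that interval is L, the new distance is D − L. Trim A gives 325 − 90 = 235 bp, and trim B gives 325 − 180 = 145 bp. The upstream 70 bp does not enter the calculation. One shared pair would thus sample three different positions and could make trim B look improved.

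Second, restore the distance, which is the step that matters most. Since (D − L) + L = D, the amplicon must move outward by about L. Design a pair about 90 bp further into the flank for A and another about 180 bp further for B. This removes most of the apparent excess. A pairing of 325 bp in the parent with 337 bp in a shortened origin works, although it is not an established optimum. The twofold figure describes two particular positions and cannot replace new primers as a correction factor.

Third, calibrate each pair on genomic DNA from its corresponding line, because unequal efficiencies could mimic an effect of position.

Finally, divide each trim's calibrated signal by the parent's, all measured near 325 bp, and choose the smallest active fragment from those values.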